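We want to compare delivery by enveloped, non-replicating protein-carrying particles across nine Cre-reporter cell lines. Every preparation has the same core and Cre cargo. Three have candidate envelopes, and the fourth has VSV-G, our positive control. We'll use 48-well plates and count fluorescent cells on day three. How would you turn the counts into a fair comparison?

Before making any ratios, ask whether the comparator responds to the very thing you're studying. If it does, division can erase a difference or manufacture one. Immunologists see this when boosting the display of a protein fragment also raises the surface total of its carrier, so that dividing by the total hides part of the boost.

You're studying differences in uptake, and VSV-G depends on uptake too. Your error would run the other way: wherever its entry is weak, candidates would look too good. Excluding those lines could lose your most useful results.

On vesicular stomatitis virus cores, other glycoproteins can work efficiently in lines that resist VSV-G, probably because only its entry fails. Your particles may behave likewise, so check all four preparations on all nine lines, including dose-matched envelope-free particles. Reproducible signal from any envelope shows that a line can report delivery. Keep it, and leave entirely negative lines unresolved. Then use equal cell numbers and unsaturated doses to compare each preparation with itself on one susceptible line, showing VSV-G in its own column.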